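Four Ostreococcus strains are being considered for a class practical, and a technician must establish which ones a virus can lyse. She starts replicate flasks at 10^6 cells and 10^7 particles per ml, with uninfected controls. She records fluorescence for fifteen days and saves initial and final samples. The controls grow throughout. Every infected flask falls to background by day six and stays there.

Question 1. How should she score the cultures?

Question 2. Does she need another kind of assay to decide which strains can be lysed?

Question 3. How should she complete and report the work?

Answer 1. Divide each infected culture's fluorescence by that of its own strain's control on the same day, and inspect the ratio over the full fifteen days. This separates loss associated with the lysate from a culture that was failing anyway. A ratio near one means no detected lysis, while a fall towards zero beside a healthy control indicates lysis. She should check that replicates agree and look for delayed decline or regrowth. Here the ratios fall and remain low for all four strains, so all four score as lysed.

Answer 2. No. Flasks mislead when a strain survives in liquid and is then declared outside the host range, although the same virus might clear it in soft agarose. That is a particular concern with less susceptible hosts, and it is why host range surveys normally need both formats. In this case, every infected flask collapsed. There is no negative result that could conceal a host. Plates could not add a strain to her list, and a lawn that failed to clear would not undo the lysis seen in liquid. She can accept the ordinary reading of her curves.

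Answer 3. She should count virus particles in the saved samples and calculate ln(final concentration / initial concentration) for each culture. A positive value indicates a net increase. To confirm that the increase represents infectious virus, she should titrate on the isolation host, comparing against the same inoculum incubated in medium without cells. This establishes virus production, which is a separate claim from the death of the culture.

She then reports that the virus lysed all four strains in liquid by day six, with no regrowth through day fifteen. She states the dose, light and temperature, and lists virus production separately. Her conclusion covers these strains under these conditions, and any of them will serve for a practical run the same way.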